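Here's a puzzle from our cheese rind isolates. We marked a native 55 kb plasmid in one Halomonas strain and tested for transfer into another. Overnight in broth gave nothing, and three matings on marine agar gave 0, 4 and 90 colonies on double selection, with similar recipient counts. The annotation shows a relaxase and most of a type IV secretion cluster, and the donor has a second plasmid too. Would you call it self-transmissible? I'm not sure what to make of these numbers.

Not yet. It may well be, but the second plasmid could be supplying the missing transfer functions, and the colonies still need verifying. Failure in broth is common for systems that need a surface, and your scatter could reflect differences in plate wetness, growth after an early transfer, or resistant mutants.

I'd work through it in this order:

1. Restreak about ten colonies from across both positive matings. Use PCR to check for a recipient-specific chromosomal marker and each plasmid, since donors that mutate to resist your counterselection look just like transconjugants.
2. Repeat with three independent cultures. Mix about 10⁸ cells of each parent in 20 to 30 µL on a filter on well dried marine agar, and mate for 24 hours at their usual temperature. Treat each parent alone identically, and report transconjugants per donor. Include a DNase treatment to exclude transformation.
3. Search both plasmids and the chromosome with CONJscan or oriTfinder, particularly for the coupling protein and VirB4 ATPase. Routine annotation often misses the smaller components.
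4. Mate a transconjugant carrying only the 55 kb plasmid with a differently marked recipient. If both plasmids always travel together, cure the second from the donor.

Onward transfer from a host with no other conjugation machinery would justify calling it self-transmissible. If it moves only when the second plasmid is present, call it mobilisable.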